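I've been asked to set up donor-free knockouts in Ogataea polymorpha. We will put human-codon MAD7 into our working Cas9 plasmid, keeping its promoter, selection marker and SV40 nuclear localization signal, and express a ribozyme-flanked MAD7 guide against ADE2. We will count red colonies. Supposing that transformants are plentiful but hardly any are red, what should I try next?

The enzyme will be new, while everything around it earned its place with the old one. A supporting part can suit one protein and fail another, and because it has always worked, nobody thinks to vary it.

Here I could spend weeks replacing guides, then decide that MAD7 is useless in this yeast, without ever questioning the localization signal. In the related Komagataella phaffii, SV40 works for Cas9 but usually leaves MAD7 barely active. That yeast's own Set7 signal lifts human-codon MAD7 to anywhere from a fifth to nine-tenths of colonies edited, depending on the particular codon optimization. Nobody knows why, so for Ogataea this is only a suspicion.

My next experiment should therefore vary signal and coding sequence together. I'll take two human-codon genes, including an exact copy of one validated in K. phaffii, with vendor reoptimization forbidden. Each gets either SV40 or the K. phaffii Set7 signal, fused in frame before the stop codon. All four constructs get the same guide, and an empty vector goes alongside for transformant yield. I'll score about 60 random colonies per construct and sequence several. If the signal is limiting, swapping it should raise editing with at least one gene, and I'll keep that exact pair. If all four stay low, I'll try more guides.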